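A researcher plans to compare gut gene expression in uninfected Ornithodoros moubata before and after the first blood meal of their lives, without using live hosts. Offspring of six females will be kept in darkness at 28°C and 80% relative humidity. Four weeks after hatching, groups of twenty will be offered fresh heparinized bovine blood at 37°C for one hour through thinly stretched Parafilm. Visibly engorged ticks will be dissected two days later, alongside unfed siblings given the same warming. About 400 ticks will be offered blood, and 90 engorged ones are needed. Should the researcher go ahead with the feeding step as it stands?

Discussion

The requirement is 90 engorged ticks from 400, or 22.5%. Reaching it depends on the animals being at a feeding stage, accepting the membrane, and taking enough blood to be recognized. Six females can reasonably supply the starting number, since each commonly lays a hundred or more eggs per batch.

First consider the stage. Larvae of Ornithodoros moubata do not feed, so offering blood to fresh hatchlings would fail. However, they moult on their yolk reserves into first-stage nymphs within days at 28°C. By four weeks, these animals should be nymphs with hardened mouthparts and time to have become hungry. Their meal will still be the first of their lives, and a few weeks without food at 80% humidity is little hardship for this species.

Next consider access to the blood. Hard ticks need days of attachment and often elaborate membranes, but these soft ticks feed rapidly, usually finishing within an hour. Small nymphs have short mouthparts, which thinly stretched Parafilm accommodates, and warmth at 37°C is a strong feeding cue without a host. Fresh bovine blood is an acceptable diet, and heparin prevents clotting without removing its divalent cations.

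Finally consider whether the ticks selected represent the intended comparison. Choosing visibly engorged animals favours willing feeders, whereas the unfed group includes every kind. That would matter if only an unusual minority fed, but healthy nymphs of this age should mostly do so, and their swelling and darkening are obvious. Excluding partial feeders also makes meal size more consistent. Using warmed siblings accounts for family background and heat exposure, and two days leaves the fed nymphs digesting, ahead of their next moult.

Even a disappointing feeding rate of 50% would give 200 engorged ticks, more than twice the number required, with ample room for losses during dissection. It is very likely that the target will be met, and the researcher should go ahead with the feeding step as it stands.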